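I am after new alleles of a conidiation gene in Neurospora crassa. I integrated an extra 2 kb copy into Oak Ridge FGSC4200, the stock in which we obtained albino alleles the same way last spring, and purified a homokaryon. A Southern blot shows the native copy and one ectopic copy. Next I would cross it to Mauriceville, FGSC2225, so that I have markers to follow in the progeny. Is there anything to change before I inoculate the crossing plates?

Your cross can go ahead as designed. Trouble with repeat-induced point mutation (RIP) arises when the duplication sits in a deficient parent. Mauriceville is a natural rid mutant whose genome gains only about five mutations per cycle, where a proficient one gains over a hundred. A proficient partner does not rescue it, so a duplication placed there would probably stay largely untouched.

Your duplication is in an Oak Ridge stock that has already mutated another one. RIP acts before the parental nuclei fuse, so both copies will be exposed in a competent nucleus, and no preliminary backcross is needed.

1. Cross the strains on synthetic crossing medium at 25 °C.

2. Collect mature ascospores, heat-activate them, and grow individual progeny.

3. Score conidiation, and use flanking markers to identify progeny whose native locus came from Oak Ridge.

4. Sequence that locus with primers outside the duplicated segment, looking for clustered C-to-T or G-to-A changes.

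5. Keep mutants that did not inherit the ectopic copy, so that it cannot complicate the phenotype or trigger further RIP.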